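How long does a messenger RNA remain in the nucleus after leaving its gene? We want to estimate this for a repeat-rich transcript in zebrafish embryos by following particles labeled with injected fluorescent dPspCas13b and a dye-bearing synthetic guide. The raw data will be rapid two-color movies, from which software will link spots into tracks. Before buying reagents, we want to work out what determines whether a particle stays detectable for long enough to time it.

Suppose a transcript has N binding sites, a fraction f of which carry a fluorescent complex of brightness b. Its signal-to-noise ratio is roughly Nfb/σ, where σ is the background noise. When this ratio is low, tracks break, and lost particles can be mistaken for early departures. With N and b fixed, we must raise f without raising σ.

Occupancy requires a guide that both survives and is recognized by the protein. Survival alone would suggest protecting both ends, as for Cas9, and attaching the dye at either. Recognition, however, depends on the direct repeat at one end. Cy3 on the PspCas13b repeat can drive useful labeling to nothing, presumably by upsetting folding or binding. Extra lifetime cannot compensate for that. At the spacer end, Cy3 or 2′-O-methyl phosphorothioate (MS) improves contrast. The procedure follows from this asymmetry.

1. Find the free spacer end. It is 5′ for PspCas13b, whereas it would be 3′ for RfxCas13d.

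2. Specify 5′-Cy3-spacer-repeat-3′-OH with a native repeat. MS on the three terminal spacer nucleotides is optional.

3. Make the RNA on an ordinary support, couple Cy3 NHS ester to a 5′ amino linker, and purify by HPLC.

4. Combine about 5.6 µM protein with 8.4 µM guide, and inject about 1 nL into one-cell embryos.

5. Titrate for contrast, remembering that surplus dPspCas13b increases σ.

6. Track nuclear puncta in the protein channel and exclude nucleolar aggregates. The dye fluoresces whether or not its guide works, and its cytoplasmic puncta can be nonspecific.

7. Time particles from release to exit, treating broken tracks as incomplete observations.

This argument does not prove that every repeat modification is harmful, and direct evidence is sparse. Before trusting residence times, test the design beside unmodified and non-targeting guides and confirm the particles by single-molecule FISH.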